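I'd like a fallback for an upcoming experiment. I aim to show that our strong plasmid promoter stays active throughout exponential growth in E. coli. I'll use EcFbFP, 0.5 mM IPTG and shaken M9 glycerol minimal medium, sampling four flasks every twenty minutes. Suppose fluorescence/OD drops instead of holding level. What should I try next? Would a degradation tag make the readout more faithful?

You want to know how fast something is made, but will see only how much survives. Whenever a product is cleared during the measurement, its maker looks less busy than it is. T cells show this when their new mitochondrial protein is dye-labelled: those that dispose of it fastest during a warm wash appear to have synthesised least.

In your flasks the product is EcFbFP, and its clearance would be blamed on the promoter, suggesting a shutdown that never occurred. This reporter does give falling values under strong, steady expression in minimal medium, with glycerol worse than glucose. It is partly degraded, and synthesis may outstrip the flavin needed for fluorescence. A degradation tag doesn't cure the problem.

Move to iLOV, ideally before you begin, and check it against GFP with the same promoter, vector, host and aerated medium. Subtract the fluorescence/OD of nonexpressing cells and compare trends over the exponential window. A shared decline can be attributed to the promoter. If only iLOV falls, blot equal biomass at three times. Falling protein would suggest degradation or reduced synthesis, and steady protein would suggest incomplete flavin loading.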